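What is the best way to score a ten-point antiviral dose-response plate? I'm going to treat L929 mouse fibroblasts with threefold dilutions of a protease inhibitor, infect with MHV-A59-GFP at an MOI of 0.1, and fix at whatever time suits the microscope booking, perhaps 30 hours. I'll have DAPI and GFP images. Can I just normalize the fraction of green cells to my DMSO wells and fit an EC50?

Check one thing before you fit. Some syncytia in this infection show up as bunches of nuclei with no GFP, and your score would call them uninfected. If there are many in your DMSO wells, the reference for the whole curve could be too low. The evidence is only visual, so it is unclear how frequent they are and whether every bunch is truly infected and fused.

1. Rebook the microscope. At your MOI, GFP positivity peaks at 20–24 hours, after which cell death rises fast. Confirm this with hourly GFP and Annexin V images over 48 hours, and fix near the peak, ahead of the steep rise in Annexin V. You may still get dark syncytia at that time.
2. Find syncytia in the DAPI channel alone, as unusually tight nuclear clusters wider than 40 μm. This catches the dark ones, and the count responds to antivirals, although whether it makes the assay more accurate is still unknown.
3. Test the detector. Its outlines should follow visible syncytia, it should find little in uninfected wells, and 10 μM remdesivir should pull the count toward that baseline.
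4. Compare dark clusters between infected wells and uninfected wells at the same density. A viral antigen stain is the best way to tell them from ordinary clumps.
5. Plot GFP area, syncytium count and cell number against dose.

Why would a syncytium be dark? Probably because it is dying, and dying cells rapidly lose GFP. That fits the timing but hasn't been demonstrated, and some may never have been bright. Detection from nuclei picks them out either way.

If step 4 gives similar numbers in both kinds of well, retune or score antigen instead. If dark clusters are uncommon, fit your GFP curve as planned, with nuclear counts. If they are common and infection-specific, report the syncytium curve alongside it.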